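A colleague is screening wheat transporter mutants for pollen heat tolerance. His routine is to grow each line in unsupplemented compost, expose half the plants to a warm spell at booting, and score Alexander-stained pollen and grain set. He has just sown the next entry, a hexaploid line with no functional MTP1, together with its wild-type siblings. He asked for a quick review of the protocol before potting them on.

This entry will probably be sterile before heat can make any difference. In ordinary compost, complete MTP1 loss lets toxic amounts of zinc reach anthers and carpels. Halving soil zinc still gives no selfed seed. Alexander stain could hide the damage, because dead, partly filled pollen also turns red.

He first needs a fertile baseline. He should wash all compost off both genotypes' seedling roots and plant them in equal volumes of sand and perlite. The feed, given three times weekly to maturity, must contain only 0.005 µM ZnSO₄. Its other ingredients are 5 mM KNO₃, 2 mM NaNO₃, 1.5 mM Ca(NO₃)₂, 1 mM MgSO₄, 0.5 mM KH₂PO₄, 25 µM FeEDTA, 5 µM KCl, 1 µM H₃BO₃, 0.6 µM MnCl₂, 0.2 µM CuCl₂, 0.1 µM Na₂MoO₄ and 2.5 mM MES (pH 5.8).

Support for this regime is limited to a few plants of one cultivar. Before interpreting heat effects, he should confirm that unheated mutants match their siblings in grain set and in pollen that stains black with iodine.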